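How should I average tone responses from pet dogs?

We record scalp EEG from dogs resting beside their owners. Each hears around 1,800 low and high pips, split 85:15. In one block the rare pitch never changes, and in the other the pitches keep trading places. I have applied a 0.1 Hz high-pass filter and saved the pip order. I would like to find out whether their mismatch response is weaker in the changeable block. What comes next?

Best answer: Most people keep only pips that follow five identical ones, but that discards trials your comparison badly needs. Expect about 60 per pip type and block, before movement rejection. You could see a clear mismatch yet miss its change between blocks, which is smaller and has about double the error.

Make two identical predecessors your primary criterion. In both blocks, average the pitch changes meeting it as deviants, and the third pip of each run as standards. Then compare deviant minus standard between blocks.

Each dog's error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where the n values are your four actual trial counts and σ is trial noise, including drift your mild filter leaves. The shorter history almost doubles those counts, trimming error by nearly 30%.

The arithmetic applies to dogs, but the supporting evidence comes from one human paradigm. Choose channels and latencies for your species beforehand, and compare effect sizes and intervals under both criteria. Also match preceding run lengths between blocks to check for simple repetition effects.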